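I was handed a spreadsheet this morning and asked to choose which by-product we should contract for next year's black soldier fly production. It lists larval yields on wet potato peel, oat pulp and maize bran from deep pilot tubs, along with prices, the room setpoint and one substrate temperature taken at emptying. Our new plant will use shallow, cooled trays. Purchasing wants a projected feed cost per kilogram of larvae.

Dividing feed cost by yield assumes these yields will carry over to cooled trays. But deep feeds self-heat at different stages, sometimes ending alike after being over 20 °C apart. That last reading cannot tell me whether I would be rejecting a good feed that overheated or buying one that warmth helped.

I'll mark the costs provisional and rear each candidate in both tubs and cooled trays, matching ration, moisture and density and logging core temperatures from loading onward. Once I've confirmed that the tray curves agree, I'll base the contract on tray yields.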